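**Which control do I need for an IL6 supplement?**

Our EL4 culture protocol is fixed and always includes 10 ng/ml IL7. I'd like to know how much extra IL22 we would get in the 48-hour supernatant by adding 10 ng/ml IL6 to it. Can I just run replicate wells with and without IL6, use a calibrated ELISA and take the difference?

Yes. You would need more controls if you wanted to know what IL6 does on its own. IL7 raises the IL22 response of EL4 cells to IL6 despite giving no IL22 by itself, and subtraction doesn't strip that help out. But your protocol always includes IL7, so whatever it adds to the IL6 response is a real part of the gain you want to measure. Run your two conditions, subtract, and report the result as the extra IL22 obtained by adding IL6 to your IL7-containing protocol.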